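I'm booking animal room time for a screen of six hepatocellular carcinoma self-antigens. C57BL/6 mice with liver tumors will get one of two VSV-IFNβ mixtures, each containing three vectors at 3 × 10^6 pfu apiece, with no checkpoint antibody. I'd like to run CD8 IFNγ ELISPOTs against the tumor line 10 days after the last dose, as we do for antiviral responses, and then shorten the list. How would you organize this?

Book the deciding harvest for about 30 days after the last dose, and reserve mice to retest negatives singly. The anti-tumor response can keep building after you would expect antiviral cells to contract. At your per-vector dose, it may still be below detection on day 10. This is known for Lcn2 in your vector, strain and tumor type, so an early cut could cost you a real antigen.

1. Fix the harvest dates now, and treat early enough that controls will reach them. Log deaths, because a survivors-only sample can inflate the response.
2. Keep your equal doses, and add an irrelevant-antigen group at 9 × 10^6 pfu, harvested on the same day.
3. Plate purified CD8 cells for 48 hours with your tumor line, an unrelated line, candidate peptides or medium alone.
4. Subtract the medium-only count and scale to a million CD8 cells. Keep candidates that beat the vector control.

Leave each negative on your list until you have tested it alone at 10^7 pfu.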